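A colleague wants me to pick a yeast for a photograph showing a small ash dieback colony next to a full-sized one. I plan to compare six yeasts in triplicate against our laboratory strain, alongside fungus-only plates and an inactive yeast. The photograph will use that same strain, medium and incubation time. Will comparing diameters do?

For biocontrol selection I would want regrowth tests and a second strain, because middling inhibition doesn't reveal whether the fungus recovers, and recovery differs between strains. But this picture will show only the size of the strain I'm testing, grown the same way. Diameter answers the whole question. I'll measure before the controls fill their dishes and calculate 100 × (C − T)/C, where C is the diameter alone and T the diameter with yeast. The candidate that most consistently outdoes the inactive yeast goes in the photograph.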